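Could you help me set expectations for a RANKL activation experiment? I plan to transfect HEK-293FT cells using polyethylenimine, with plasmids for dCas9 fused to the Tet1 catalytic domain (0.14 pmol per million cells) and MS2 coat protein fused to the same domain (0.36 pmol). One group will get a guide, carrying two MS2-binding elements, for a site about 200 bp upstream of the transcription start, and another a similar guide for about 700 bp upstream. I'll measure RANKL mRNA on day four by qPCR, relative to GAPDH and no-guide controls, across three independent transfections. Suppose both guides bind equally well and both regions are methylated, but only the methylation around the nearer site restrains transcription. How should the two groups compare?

The signal begins in cells that receive all the plasmids. There, each guide recruits Tet1 through both dCas9 and MS2, and nearby methylcytosine is oxidised, then removed by repair or diluted by replication. Four days allows this to affect mRNA. Untransfected cells dilute the response similarly in both groups, and untargeted Tet1 activity is also present in the no-guide controls.

One possible diversion is that Tet1 tethered at the distant site reaches the restraining region. Activity is generally strongest within roughly a couple of hundred base pairs, so some spillover across 500 bp is plausible. Erasing the difference, however, would require nearly the same demethylation as direct targeting, which is unlikely.

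Another is that docking the bulky complex loosens chromatin and raises transcription without demethylation. To change the ranking, this effect would have to favour the distant site and rival the release of methylation-dependent repression. Neither fusion carries a conventional activation domain, and both sites lie upstream of where a bound complex most strongly obstructs initiation, so docking effects should be small. Catalytically inactive Tet1 in both fusions would test this.

The guide at about 200 bp should therefore give the higher GAPDH-normalised RANKL level, plausibly a few times the no-guide value as a rough estimate. The guide at about 700 bp should leave expression near baseline or raise it only slightly, even if it demethylates its own region well. Equal binding need not give equal activation, because only the nearer methylation limits transcription.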